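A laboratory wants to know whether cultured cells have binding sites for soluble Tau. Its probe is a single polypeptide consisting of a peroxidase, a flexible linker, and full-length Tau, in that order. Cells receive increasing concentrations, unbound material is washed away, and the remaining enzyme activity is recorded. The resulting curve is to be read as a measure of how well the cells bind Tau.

The peroxidase sits on Tau's N-terminus, which matters once we consider what produces the signal. At concentration c, approximately:

Signal(c) = specific activity × [probe held through Tau(c) + probe held nonspecifically(c)].

Dividing by specific activity removes differences between enzyme preparations. Free enzyme at equal molarity estimates the nonspecific term, giving:

Net binding(c) = normalized fusion signal(c) − normalized free enzyme signal(c).

What remains requires both sites on the cell and an accessible binding surface on Tau. A value near zero cannot tell us which is missing. Intact heparin-binding repeats do not settle the matter, since N-terminal APEX2 can eliminate binding while leaving them untouched. Neither a linker nor more probe is a dependable remedy.

To separate the explanations, hold the cells constant and move the enzyme. Titrate both orientations beside free enzyme, expecting to use the C-terminal fusion. If only one net curve rises, suspect interference in the other. If neither rises, try untagged Tau before blaming the cells.

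Masking of an N-terminal binding region is the likely mechanism, but it is unproven, and other tags need their own comparison.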